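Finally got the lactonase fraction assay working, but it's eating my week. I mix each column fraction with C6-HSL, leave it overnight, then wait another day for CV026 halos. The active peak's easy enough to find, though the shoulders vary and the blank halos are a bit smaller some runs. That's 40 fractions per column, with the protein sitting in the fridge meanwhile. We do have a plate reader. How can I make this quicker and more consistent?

I'd switch to a pH indicator assay in the plate reader. Opening the lactone ring releases a proton, so you can screen all 40 fractions in under an hour.

- Start with 2.5 mM bicine at pH 8.3, 150 mM NaCl and 0.2 mM m-cresol purple, using 5 to 10 µL of fraction in 200 µL.
- Add C6-HSL to 1 mM, keeping DMSO at 1% or less, and follow the falling absorbance at 577 nm for 10 to 20 minutes.
- Subtract the slope of a matching column buffer blank. Include wells without substrate and a frozen aliquot of active material.
- Keep column buffer carryover low, or desalt first, because extra buffering hides the signal. Avoid acidified AHL stocks too.

Your variable blanks probably reflect spontaneous overnight hydrolysis or differences between lawns. Long incubations also let weak fractions catch up with strong ones, so initial rates should define the shoulders better.

If activity is too low for the indicator, incubate fractions with 10 µM C6-HSL for one to two hours at pH 6.8, stop by heating, and read the remainder with CV026 in microplates beside a standard curve. Testing pools of five first cuts the number of wells, though for a repeat column it's quicker to assay just around the known peak.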